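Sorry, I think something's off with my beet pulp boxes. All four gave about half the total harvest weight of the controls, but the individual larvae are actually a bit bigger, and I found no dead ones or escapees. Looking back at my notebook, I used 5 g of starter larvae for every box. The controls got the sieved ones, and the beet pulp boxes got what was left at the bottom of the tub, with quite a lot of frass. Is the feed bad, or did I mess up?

The feed is probably fine. Much of the 5 g in the beet pulp boxes was frass, so they most likely started with fewer larvae. That is an easy slip, and it explains the larger individuals too, since each had more food.

To check, divide each harvest weight by its mean larval weight. You should find a little under half as many larvae as in the controls. If any tub leftovers remain, count the larvae in a weighed sample, which helps rule out early deaths, as tiny corpses vanish quickly.

This run can't fairly rank the feeds, so repeat it. Sieve and mix all the starters together, count three weighed samples, and dose the boxes in random order. Freeze one spare dose so you can check the starting number later.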